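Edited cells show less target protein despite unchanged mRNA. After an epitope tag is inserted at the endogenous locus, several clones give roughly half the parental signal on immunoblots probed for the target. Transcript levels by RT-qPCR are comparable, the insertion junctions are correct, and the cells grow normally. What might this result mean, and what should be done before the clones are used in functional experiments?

The likeliest explanation is that the tag reduces the protein's stability or translation, since several clones agree and mRNA is unchanged. Two alternatives need excluding: the tag may make a normal amount of protein blot weakly, or the second allele may carry an indel that eliminates protein while sparing the transcript.

Work through these checks before functional experiments:

- Sequence both alleles, including the whole insert, and check copy number. Correct junctions do not establish that the other allele is intact.
- Repeat the blot with an antibody against a region far from the tag, using total protein normalization and a parental dilution series. Equal signals would implicate detection, particularly if the original epitope adjoins the insertion.
- If still low, confirm by immunostaining for the native protein or targeted mass spectrometry. Even small tags can sometimes smear a band and weaken its signal despite a distant epitope. If the tag is cleavable, blot parental and edited lysates with and without protease, and judge abundance from the fully cleaved samples.
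- Include unedited clones from the same procedure to gauge ordinary clonal variation.
- If the reduction holds, run a cycloheximide chase over roughly 0 to 24 hours. Faster loss indicates instability, while unchanged decay suggests reduced translation.
- Compare localization and one direct measure of activity with parental cells, because normal growth says little about most proteins' function.

If the difference is only in detection, proceed with two or three independent clones. A real reduction may be tolerable for localization or interaction studies when activity is preserved. For dose-sensitive experiments, move the tag to the other terminus, change the linker or use a smaller tag, testing designs transiently before editing again.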